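Seeing almost every recovered peptide fully cut, one might decide that overnight digestion of protein aggregated on beads is complete. It actually finds fewer proteins than a short, hot protocol. The aggregates possibly shut the enzyme out, and material left behind never enters the score.

A reagent attacking a transporter's inward-facing site can mislead too. It blocks only part of the binding, as though modified protein still worked, when too little has entered the cell. With sufficient detergent, inhibition is complete. Both readings take access for granted.

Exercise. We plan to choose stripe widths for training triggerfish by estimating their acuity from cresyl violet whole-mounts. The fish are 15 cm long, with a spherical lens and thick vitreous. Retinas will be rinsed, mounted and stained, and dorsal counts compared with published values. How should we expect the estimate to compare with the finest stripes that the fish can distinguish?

Solution. The dye corresponds to the enzyme or reagent, and adhering vitreous probably to the barrier. Dorsal counts, like recovered peptides, vouch only for what was reached. Anatomical acuity normally exceeds behavioural acuity, but here the fish might beat their supposed limit, and our stripes could all be too coarse.

The gel can resist removal most along the central meridian, leaving the densest cells faint. A continuous streak may look interrupted, with its peak two to three times too low. Acuity follows the square root of density, so it would fall by roughly 30 to 40%. Go beyond rinsing and remove the vitreous thoroughly, without scraping. Confirm that meridian and periphery stain equally, and use a spare retina if they do not, before calculating any stripe width.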